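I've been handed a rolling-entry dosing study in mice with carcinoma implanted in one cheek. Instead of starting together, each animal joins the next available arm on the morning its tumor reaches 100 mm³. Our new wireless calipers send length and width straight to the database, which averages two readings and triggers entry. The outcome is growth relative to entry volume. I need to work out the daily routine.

The trigger has to change. Wireless or not, the jaws grip muscle along with tumor, so an almost tumor-free cheek can register 100 mm³ twice running. I'll trigger entry from CT, using software to mirror the head, subtract the healthy side and sum the excess tissue. Rescanning repositioned mice will tell me how large a volume must be to stand well clear of noise. Follow-up volumes must come from scans too. If I can't book the scanner, I'll randomize everyone on one preset day, compare later absolute volumes and give up relative growth.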